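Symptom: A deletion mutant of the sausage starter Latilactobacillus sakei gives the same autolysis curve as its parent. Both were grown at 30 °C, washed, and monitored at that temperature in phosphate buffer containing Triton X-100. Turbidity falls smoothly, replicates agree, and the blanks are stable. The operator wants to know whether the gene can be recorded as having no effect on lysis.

Detergent lysis curves describe cells with permeabilized membranes, so membrane-dependent differences can vanish from them. Without detergent, lysis at 30 °C may be too weak to separate strains.

To resolve this, retest at least three independent cultures per strain at 30 °C and 37 °C, both with and without 0.05% Triton. Give particular weight to plain buffer at 37 °C, where warmth encourages lysis. Compare percentage OD600 loss within each condition against replicate scatter. This pattern is known from just one Lactococcus background, so repeat on another day, and run longer if both strains barely clear.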